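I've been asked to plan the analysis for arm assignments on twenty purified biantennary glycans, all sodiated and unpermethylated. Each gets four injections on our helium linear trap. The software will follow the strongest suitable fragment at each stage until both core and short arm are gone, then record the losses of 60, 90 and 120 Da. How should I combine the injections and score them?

Letting the software choose means that spectra filed together may come from different sequences of reactions. They are only replicates if the sequence makes no difference, and an identical final mass can't promise that.

Here it does make a difference, although the cause is unknown. A 1→6 linkage gives about 5:3.5:1 with the core lost last, but about 4:6:1 with the 3-arm lost last. A pure glycan could change its tallest peak between injections, and its average could pass for a mixture.

I'll therefore export the precursor sequence, average only within a route, and score against that route's own pattern. The script will call 1→3 only when the 90 Da loss is at least five times both others. I'll also force one injection into each order, so that every 6-arm assignment can be checked for the expected shift.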